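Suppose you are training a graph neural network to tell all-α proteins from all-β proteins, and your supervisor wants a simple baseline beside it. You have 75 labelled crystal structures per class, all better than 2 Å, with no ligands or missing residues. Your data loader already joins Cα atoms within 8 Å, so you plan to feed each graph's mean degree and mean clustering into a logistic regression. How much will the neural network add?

Give the baseline its own cutoff sweep before you make that comparison. At 8 Å, your two classes will overlap, and you will be tempted to say that simple averages cannot see structural class. But the cutoff creates that overlap. Near 5.5 Å, those very averages should get about nine proteins in ten right, or more, though possibly fewer in unfamiliar families.

So rebuild the graphs at 5.0, 5.25, 5.5, 5.75, 6.0, 7.0 and 8.5 Å, keeping chain neighbours. Mean degree is twice the number of links divided by the number of residues. For clustering, take the fraction of each residue's neighbour pairs that are themselves linked, and average over residues. Refit the regression each time and score it on held-out families.

Why such small steps? Separation only appears below about 6 Å, and by 5.0 Å clustering has almost vanished. If the window proves too narrow, try linking only chemically interacting residues, which gives you more room. Otherwise, report the window and make your neural network compete against the best cutoff.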